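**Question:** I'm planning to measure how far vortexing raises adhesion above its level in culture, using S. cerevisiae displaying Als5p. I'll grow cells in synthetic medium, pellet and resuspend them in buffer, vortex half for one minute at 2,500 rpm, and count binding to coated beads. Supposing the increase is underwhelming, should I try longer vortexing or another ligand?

**Best answer:** Look first at what your reference sample goes through. Cells react to being prepared, so a freshly handled baseline can distort every comparison made against it. Newly cut pancreatic slices respond weakly to glucose, probably from cutting stress, which flatters later measurements.

Your reference is shifted the other way. Collecting the yeast applies force to a force-activated adhesin, inflating the denominator and making induction look small.

Just one spin and gentle resuspension can lift Als5p binding about 1.7-fold, so try a control that never enters the centrifuge. Grow cells in medium buffered at pH 5.5 and compare untouched, spun, and spun-then-vortexed portions in that medium, in triplicate from at least two cultures. Vortexed divided by untouched gives total inducibility. Resting isn't known to reset these yeast, so keep an exchange step only if it reproduces untouched binding.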